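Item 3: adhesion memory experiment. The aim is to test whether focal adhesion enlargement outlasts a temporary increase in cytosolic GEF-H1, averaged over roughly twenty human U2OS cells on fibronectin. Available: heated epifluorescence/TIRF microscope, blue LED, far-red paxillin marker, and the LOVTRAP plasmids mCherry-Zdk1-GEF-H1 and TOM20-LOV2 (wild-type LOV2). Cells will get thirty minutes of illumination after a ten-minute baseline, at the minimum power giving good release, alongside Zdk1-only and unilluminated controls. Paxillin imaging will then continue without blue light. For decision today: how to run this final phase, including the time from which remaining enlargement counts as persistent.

Wild-type LOV2 returns to its dark state with a half-time of tens of seconds, so it is tempting to allow a few minutes after the LED goes off and call anything left memory. Far-red paxillin imaging will not reactivate it, and your unilluminated cells cover drift and dark leakage. The Zdk1-only cells cover adhesion changes caused by blue light itself.

But both controls could stay flat while your experimental adhesions remain large simply because GEF-H1 is still out. The photocycle tells you when the trap can bind again, whereas your claim depends on when the cargo has actually returned. GEF-H1 binds microtubules and other partners, and thirty minutes gives it ample opportunity to settle onto them. That pool could drain slowly, feeding the cytosol and sustaining RhoA activity well after LOV2 has reset. Prolonged illumination might also damage some of the trap, although your low power makes that less worrying. Slow recapture is only a risk, but it would look just like the result you want, and averaging twenty cells would not remove it.

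Fortunately, the construct carries its own readout. You can excite mCherry at around 560 to 580 nm without driving LOV2. This needs epifluorescence, since TIRF sees too little of the cell to follow redistribution reliably. A mitochondria-free region, normalized to whole-cell fluorescence to allow for bleaching, will show whether the released pool has cleared.

So run the dark phase for a provisional sixty minutes, pairing paxillin images with an mCherry frame about once a minute, and take matching frames during baseline and illumination. Start each cell's persistence clock when its nonmitochondrial mCherry returns to, and stays within, its baseline range. Follow it for at least thirty minutes from there, extending the recording if needed, and align the cells on that time before averaging. If recapture takes only a couple of minutes, the clock simply starts early. If a cell never returns to baseline, report it as incomplete recapture and do not count its enlargement as persistent.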